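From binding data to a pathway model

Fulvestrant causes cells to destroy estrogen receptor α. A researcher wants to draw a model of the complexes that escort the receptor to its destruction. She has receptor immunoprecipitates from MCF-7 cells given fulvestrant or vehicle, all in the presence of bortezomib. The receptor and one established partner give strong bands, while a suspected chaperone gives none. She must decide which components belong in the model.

An immunoprecipitate from proteasome-inhibited cells can underrepresent a real partner even while its controls improve. The chaperone therefore cannot yet be excluded. Using a time course without bortezomib, choose a short fulvestrant exposure that leaves enough receptor to precipitate, scaling up the culture if necessary. Repeat the vehicle and fulvestrant treatments with and without bortezomib in parallel, and compare background-subtracted chaperone signal divided by precipitated receptor. Such interference is only sparsely documented, so this check decides whether it applies. Until then, mark the chaperone's link as unresolved.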